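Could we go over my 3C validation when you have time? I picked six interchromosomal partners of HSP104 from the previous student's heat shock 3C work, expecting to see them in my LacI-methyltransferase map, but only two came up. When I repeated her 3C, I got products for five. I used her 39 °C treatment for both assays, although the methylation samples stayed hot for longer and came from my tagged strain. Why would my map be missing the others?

The longer heat shock is my first suspect. Contacts between Hsf1 target genes peak within the first few minutes and largely fade by 30 to 60 minutes. 3C captures that moment, whereas methylation accumulates throughout, so a brief contact can disappear into background.

1. If timing is responsible, express the methyltransferase just before the shift and harvest after about 10 to 15 minutes, with an identically treated no-array control.

2. The tagged strain may behave differently, because the array or bound LacI could disturb HSP104. Compare its induction with the parent's by RT-qPCR, and move or shorten the array if it is impaired.

3. The fusion may work poorly at 39 °C. Weaker enrichment beside the array than at 30 °C would suggest this. Try 37 °C, after confirming by 3C that the contacts still form.

4. The map may be unable to call those loci. Look for too few methylation sites, enrichment just below the cutoff, or high control signal, since strongly induced genes become accessible to free enzyme. Test the six as a predefined set, counting over their nucleosome-depleted regions, since wide windows dilute the signal.

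5. Some 3C products may be background ligation, since a band alone doesn't establish enrichment. Use qPCR with unshocked cells, a no-ligase control and a few unrelated interchromosomal loci, and sequence the products.

Start by inspecting the existing tracks, which costs nothing. Then run one 3C time course with her strain and yours, with the fusion induced as for mapping, sampling at 0, 2.5 and 10 minutes and at your methylation harvest time. Contacts that fade in both strains point to timing, while contacts found only in hers point to the strain. If they persist in yours, the problem lies in methylation or calling. Shift the cultures by mixing with prewarmed medium, as a slowly warming flask blurs the early peak.

If none of this explains it and your whole map is sparse, check whether the array is within about 3 kb of a nuclear pore attachment site (an Mlp1 peak). Anchoring may limit its reach, which you can test with an array about 7 to 9 kb from the peak.

If a short pulse gives too little methylation, use quantitative 3C or two-colour imaging for those partners. I'd set aside any partner that failed in both assays.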